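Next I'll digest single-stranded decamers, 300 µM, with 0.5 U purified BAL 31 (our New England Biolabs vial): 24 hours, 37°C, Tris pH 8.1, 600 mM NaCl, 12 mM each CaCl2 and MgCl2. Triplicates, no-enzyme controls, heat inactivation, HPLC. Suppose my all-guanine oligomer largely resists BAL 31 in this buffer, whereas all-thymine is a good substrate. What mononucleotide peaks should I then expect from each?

Let's start with what each strand can release. BAL 31 hydrolyses DNA to 5′-mononucleotides, so all-thymine can give dTMP and all-guanine can give dGMP. A 300 µM decamer contains 3 mM residues. With the usual synthetic 5′-hydroxyl end, one residue lacks a phosphate, so our ceiling is about 2.7 mM mononucleotide.

Could something peculiar to this vial change the picture? A contaminating phosphatase would have to convert much of the product to nucleosides to remove our peak, and we have no reason to expect that from purified enzyme. Both oligomers also meet the same preparation, and guanine resistance has a ready explanation: concentrated guanine runs in 600 mM sodium form quadruplexes that shield the backbone. That affects how we explain the resistance, but leaves the predicted peaks unchanged.

So we expect one strong 5′-dTMP peak from all-thymine, reaching the millimolar range if digestion is extensive, and only a small or undetectable 5′-dGMP peak from all-guanine. Most of the guanine material should remain oligomeric, possibly eluting broadly, and the no-enzyme controls should show essentially no mononucleotide. We should compare amounts using a standard for each nucleotide, since their UV responses differ.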